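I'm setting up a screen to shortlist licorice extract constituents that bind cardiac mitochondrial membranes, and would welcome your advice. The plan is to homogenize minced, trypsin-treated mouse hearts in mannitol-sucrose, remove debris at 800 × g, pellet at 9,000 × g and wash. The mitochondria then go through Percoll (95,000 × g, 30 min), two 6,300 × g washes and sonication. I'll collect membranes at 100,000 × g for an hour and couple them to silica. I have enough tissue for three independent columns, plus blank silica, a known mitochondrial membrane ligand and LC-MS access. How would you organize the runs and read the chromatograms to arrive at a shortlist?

The preparation is a reasonable route to enriched mitochondrial membranes. Trypsin could clip exposed outer-membrane proteins, but it is applied before homogenization, when most mitochondria are still inside cells. Provided it is inhibited and washed out, major losses are unlikely. Percoll and the washes should also reduce other membranes enough for a screen, which marker blots can confirm.

The larger interpretive risk is that licorice flavonoids and saponins can stick to the support or partition into lipid. The blank measures the first effect, provided it undergoes the same activation and capping as the membrane packing. The second is still membrane binding, and matters only if a specific protein target is claimed.

Each column should be equilibrated in the same mild, volatile buffer and tested with an unretained marker and the known ligand, which should be retained clearly longer than on the blank. A solvent injection and dilute extract follow, with enough washout for late peaks. Repeating the ligand between extract runs tracks loss of activity. For each extracted ion, the retention factor is the retention time minus the void time, divided by the void time, after correcting for tubing delay.

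The shortlist should contain constituents whose retention exceeds that on the blank, by more than run-to-run variation, on all three columns while the ligand control holds. They can be ranked by that excess and confirmed by injecting authentic standards individually. Compounds that emerge only from the blank deserve a separate check for very strong binding. The result is a sound list of candidate membrane binders for competition and functional assays.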